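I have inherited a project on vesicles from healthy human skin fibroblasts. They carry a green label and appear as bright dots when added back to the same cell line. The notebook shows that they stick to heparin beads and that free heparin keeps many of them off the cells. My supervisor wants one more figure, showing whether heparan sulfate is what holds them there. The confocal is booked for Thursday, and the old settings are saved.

I shouldn't load those settings, because they were chosen to make untreated cells bright. Heparan sulfate (HS) can obstruct attachment even when heparin binds and blocks the vesicles. With fibroblasts, stripping it from either surface can raise binding about 2- to 2.5-fold, and a saturated detector would hide much of that. Heparin is more sulfated and binds more partners, so the notebook can't tell me the direction.

Here is my plan.

1. I'll set the gain on a digested pilot, aiming for a linear response from 0.1 to 5 times control.
2. I'll give cells heparinases I and III at 1.2 and 0.6 milliunits/mL for one hour at 37°C, alongside mock and chondroitinase ABC wells. I'll adjust doses until immunostaining confirms removal.
3. Separately, I'll digest labeled vesicles overnight at room temperature with half those concentrations. After repurifying digested and mock batches by size exclusion, I'll confirm HS loss by ELISA, check that size and brightness haven't changed, and match particle counts.
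4. Chilled cells will get about 5 × 10^10 vesicles/mL for one hour at 4°C before I wash, fix, and image them.
5. Using one threshold per experiment, I'll divide integrated fluorescence by nucleus count. Across independent paired experiments, I'll calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero.
6. I'll include a known HS-dependent ligand, which should lose most of its binding.

If vesicle binding falls, that supports HS as an anchor. If it rises, the figure supports a barrier, and I'll screen immobilized matrix proteins such as collagen I and fibronectin, then remove candidates from cells. Collagenase plus dispase would be a start, though they can't single out one partner.

The barrier evidence rests on one fibroblast line, and other labs' results are mixed, so our own digestion has to decide. My legend will claim only attachment, since cold binding doesn't measure uptake.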